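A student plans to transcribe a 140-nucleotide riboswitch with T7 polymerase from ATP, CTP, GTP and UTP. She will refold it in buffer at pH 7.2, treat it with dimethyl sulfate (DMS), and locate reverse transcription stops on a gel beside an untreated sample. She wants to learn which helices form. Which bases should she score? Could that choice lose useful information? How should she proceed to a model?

**Which bases should she score?** She should score A and C, subtracting the untreated background.

**Could that lose useful information?** It can with RNA probed in human cells, where reproducible U stops can mark pseudouridines. Results differ between labs, so such stops are kept and checked by mapping with the carbodiimide CMCT. Her transcript, made from ordinary nucleotides, contains no pseudouridine, and near neutral pH ordinary G and U react little.

**How should she proceed?** She should mask G and U as usual and fold the riboswitch using her A and C restraints.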